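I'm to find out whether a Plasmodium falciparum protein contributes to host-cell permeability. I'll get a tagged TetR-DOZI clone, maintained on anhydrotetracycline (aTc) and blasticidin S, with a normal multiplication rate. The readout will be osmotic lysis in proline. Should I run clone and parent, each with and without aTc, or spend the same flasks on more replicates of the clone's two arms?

Extra replicates appeal to me, but everything I'd be calling normal has been tagged, rewired and selected. If a reference is already partway to the treated state, I can only measure the remaining distance, however precisely.

It reminds me of antiviral coatings tested against bare steel. During long wet contact the steel itself can sharply reduce recoverable virus, so a working coating looks useless until someone includes inert plastic.

My steel would be the aTc culture. Translation may not be fully restored, the tag may interfere, and blasticidin selection can itself lower permeability. Each would make the protein look less important than it is.

So I'll take the four-arm design. A line on aTc can grow well and still be impaired, and a within-line ratio would cancel that defect. I'll allow about four weeks off blasticidin, match stages, and use the reciprocal of the lysis half-time as absolute activity. First I'll divide clone by parent, both on aTc, and only then withdrawn clone by supplemented clone. If the first ratio is low and the second near one, I'll write that the line is impaired and further depletion had no detectable effect. I won't claim that normal levels are unnecessary.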